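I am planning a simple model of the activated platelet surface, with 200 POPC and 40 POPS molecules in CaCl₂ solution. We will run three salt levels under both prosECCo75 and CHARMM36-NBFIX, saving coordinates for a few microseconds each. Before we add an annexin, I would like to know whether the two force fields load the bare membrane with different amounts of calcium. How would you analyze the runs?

Most people would begin by overlaying the calcium density profiles. That is unreliable on pure POPC, where the curves look alike although NBFIX binds far fewer ions. Start from direct contacts for your mixture too, but leave that ranking behind, because the two models have similar affinities in 5:1 POPC:POPS.

The choice that matters most is the atom selection. Include the serine carboxylate oxygens along with the phosphate and carbonyl oxygens. Calcium touches the serine headgroup in both models and can favor the carboxylate under NBFIX, so omitting it could create a false difference.

1. Mark each Ca²⁺ that is within 0.325 nm of at least one selected oxygen.
2. Follow individual ions to make sure that they attach and leave repeatedly, without presuming that NBFIX contacts will be briefer.
3. Divide the mean number of marked ions by your 240 lipids.
4. Plot this against the concentration remaining in the middle of the water layer.

Judge calcium loading from those two curves, with the carboxylates included.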